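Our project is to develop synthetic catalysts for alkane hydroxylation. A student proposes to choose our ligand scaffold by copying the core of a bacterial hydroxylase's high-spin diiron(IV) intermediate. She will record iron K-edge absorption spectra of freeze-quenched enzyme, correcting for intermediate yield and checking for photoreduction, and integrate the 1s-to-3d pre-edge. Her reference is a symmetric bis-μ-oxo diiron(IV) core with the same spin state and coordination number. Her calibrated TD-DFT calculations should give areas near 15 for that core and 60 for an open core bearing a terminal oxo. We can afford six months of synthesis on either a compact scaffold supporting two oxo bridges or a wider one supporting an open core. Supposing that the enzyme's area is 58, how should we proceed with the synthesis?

An area of 58 sits almost on the open-core prediction, so the wider scaffold is tempting. But what does that area measure? The 1s-to-3d transition is weak until the iron site loses inversion symmetry and 4p character mixes into the 3d orbitals. A short terminal oxo does that very well. The intensity therefore reports a lopsided environment around iron, and says only indirectly how the two irons are connected.

Could a closed core give me 58? An error in intermediate yield seems unlikely to produce a fourfold excess after correction. Photoreduction is being checked and would more probably weaken the feature. Spin state and coordination number are matched, and calibration makes a gross computational scaling error unlikely. I can reasonably reject her reference structure.

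That structure is symmetric, though, and nothing requires an enzyme's two bridges to be. Each iron could hold one bridging oxygen closely and the other loosely, giving alternating short and long bonds around an intact ring. Each short bond would have some terminal-oxo character, and 4p mixing rises steeply as such a bond contracts. Both irons would contribute, whereas a single terminal oxo mainly enhances one. I do not know whether a plausible distortion reaches 58, but her comparison changes symmetry and connectivity together, so it cannot say which supplies the intensity. A more precise spectrum would leave that ambiguity intact.

This is cheap to examine compared with six months of synthesis. She can use the same calibrated method on closed cores with progressively unequal bridges, holding spin and coordination fixed, and see whether any energetically reasonable geometry approaches the measured area. If all stay far below it, the wider scaffold becomes a sound bet. If one comes close, the area cannot choose our ligand, and that choice would need evidence about connectivity, such as oxygen-isotope-sensitive vibrations.

I am fairly confident of strongly distorted iron sites, but unconvinced that the core is open. We should hold the scaffold commitment for the week or two needed to calculate the asymmetric closed cores.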